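This method is for rescuing fatty acid deficiencies in C. elegans by mixing lipid into the bacterial food just before seeding. The obvious reagent, the free fatty acid, can give a false negative. In daf-7;fat-3 worms, which are deficient in polyunsaturated fatty acids and mostly arrest as dauers at 20°C, 50 µM free arachidonic acid gives no detectable rescue. The same concentration of methyl arachidonate reduces dauer formation. Other fatty acids can also be more active as methyl esters.

One possibility is that the ester crosses the worm's membranes more readily. Another is that the free acid is lost before the worms eat it, through bacterial metabolism, oxidation or movement into the agar. Either way, supply arachidonate as the methyl ester in this kind of assay.

One way to dose it is at 50 µM calculated over the agar volume, rather than the volume of the bacterial suspension. A 10 mL plate then needs 0.5 µmol, for example 5 µL of a 100 mM ethanol stock (31.9 mg/mL methyl arachidonate). Mix this into the bacteria immediately before seeding, and give vehicle plates the same volume of solvent. For daf-7;fat-3, add 80–100 embryos or L1 larvae and score dauers after 72 hours at 20°C. Keep cholesterol at 13 µM, since a tenfold excess partly rescues this strain by itself. Include 90 nM Δ7-dafachronic acid as a positive control to confirm that the arrest can be rescued.

A working positive control does not show that the test lipid reached the animals. If the ester fails, titrate the dose and measure the lipid or its products in washed worms before ruling it out.

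The ester's advantage is established for arachidonate at this dose, in this strain's dauer assay, with the lipid mixed into the food. For other fatty acids, doses, strains or phenotypes, starting with the ester is a cheap precaution. A sodium salt might share the free acid's failure, as the two reach the same equilibrium in buffer, but it might instead disperse differently in the lawn. Follow up a negative result from either form with the ester.

Where a free acid or salt already rescues, keep using it. Before reworking a protocol with a different delivery method, such as casting lipid into the agar, compare vehicle with your current form and the ester, each at 50 µM, with equal replication and a positive control. For a new rescue with lipid mixed into the bacteria, use the methyl ester by default.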